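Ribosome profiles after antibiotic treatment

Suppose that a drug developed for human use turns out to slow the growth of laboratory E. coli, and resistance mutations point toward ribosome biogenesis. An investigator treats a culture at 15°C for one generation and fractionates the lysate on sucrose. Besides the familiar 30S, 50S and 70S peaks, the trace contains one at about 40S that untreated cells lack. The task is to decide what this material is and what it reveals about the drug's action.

Large-subunit precursors sediment near 40S, but position cannot establish identity. Under these conditions the cell-wall antibiotic vancomycin can put a particle in the same place. Lysis is a suggested cause, though unconfirmed, and little is known about other drugs, temperatures or exposures. Translation inhibitors also distort profiles, probably by starving assembly of proteins. Control profiles must therefore be measured, whatever the drug's target.

Begin by determining minimum inhibitory concentrations (MICs) and generation time at the working temperature. Carry vehicle, tetracycline and vancomycin cultures beside the test culture at every sampling, and ask three questions.

Does the particle appear early? This test does most to prevent a false assignment. Supply [14C]-uridine together with the drug, and collect cells at roughly 1%, 15% and 100% of a generation. Measure both radioactivity and A260 across each gradient. An assembly block can show within minutes, whereas a peak found only at the end may reflect injury. Monitor turbidity and RNA release, and fall back on earlier samples whenever lysis begins or the vancomycin profile gains a peak.

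Is it composed like a precursor? Assign it to a subunit from absolute quantities of 16S and 23S rRNA. Map 5′ ends by primer extension and divide immature by total signal for each rRNA. The proper reference is the same fraction from vehicle cells, because free 30S normally carries far more unprocessed RNA than 70S does. Measure proteins by mass spectrometry against 15N-labeled ribosomes. Degradation can also remove late-binding proteins, so look for factors that finished ribosomes lack, including RbfA and DeaD.

Can it mature? Remove the drug and supply a 1000-fold excess of unlabeled uridine. Allow up to three hours at 15°C for label to shift into mature particles. A parallel vehicle chase accounts for residual incorporation, which may last about half an hour.

Even a true precursor can accumulate indirectly. Reserve the term "direct assembly inhibitor" for drugs that, above the MIC, spare bulk translation, cell-free translation and ribosomal protein synthesis.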